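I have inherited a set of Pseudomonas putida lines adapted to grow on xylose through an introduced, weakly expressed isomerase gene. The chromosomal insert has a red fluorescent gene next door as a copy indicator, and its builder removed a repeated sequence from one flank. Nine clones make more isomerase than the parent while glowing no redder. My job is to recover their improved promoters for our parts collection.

I don't yet know that these promoters changed. Duplications can form without the repeat, and one that stops short of the red gene still helps on xylose. Brighter red would have supported amplification, but ordinary red leaves the question open.

I'll minimize unselected growth and run qPCR on the isomerase gene against a distant single-copy locus. With near-perfect efficiencies, copies equal 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct less the parent's. Parental replicates will define single copy. I'll sequence the same clones' promoters, and bank only changes that raise expression when rebuilt in the parent.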